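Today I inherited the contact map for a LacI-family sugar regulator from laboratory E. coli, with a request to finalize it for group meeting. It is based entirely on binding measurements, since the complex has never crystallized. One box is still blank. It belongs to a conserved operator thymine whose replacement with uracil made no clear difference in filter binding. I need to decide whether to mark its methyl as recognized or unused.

Above all, I need to test the same methyl on a different base, by comparing C:G with 5-methyl-C:G at this position. Uracil alone cannot fill the box, because the protein might distort the demethylated site and win back the energy it lost. That explanation rests on a single precedent, so I must see whether it applies here.

I will order all four versions as roughly 60-base-pair duplexes, changing just one half-site, and titrate them in replicate. Then I will set RT ln[Kd(C)/Kd(5-methyl-C)] beside RT ln[Kd(U)/Kd(T)], with errors, using 0.59 kcal/mol for RT at 25 °C.

I also need DNase I footprints of the end-labeled thymine, uracil and methylcytosine DNAs, each naked and fully occupied. A uracil difference confined to the bound lane would mean that we had been comparing unlike complexes.

Rescue with a normal footprint earns the label "recognition supported." Two null comparisons with specific binding and matching footprints earn "important contact unlikely." If neither cytosine duplex binds specifically, that test is inconclusive. At group meeting, the box will say "unresolved."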